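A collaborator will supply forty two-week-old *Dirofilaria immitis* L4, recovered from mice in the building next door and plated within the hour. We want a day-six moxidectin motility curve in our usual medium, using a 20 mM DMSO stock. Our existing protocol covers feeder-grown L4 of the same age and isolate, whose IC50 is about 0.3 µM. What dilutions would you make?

Transport stress would be many people's first thought, but a trip from next door makes it a small concern. The larger change is in where the animals developed. Potency measured in a contrived environment frequently overstates what happens in a lifelike one. For reasons still unknown, staphylococci in serum can go on accumulating wall polymer despite far more of the inhibitor targocil than stops them in broth.

Your feeder-grown benchmark is similarly optimistic. Dilutions around it would give a nearly flat line and no IC50.

Expect host-reared L4 to be over a hundred times less sensitive, with a midpoint near 50–65 µM. Cultured larvae develop poorly, and are probably just frailer. Make 100, 60, 30, 10, 3 and 0.3 µM, with five larvae each. Your top dose carries 0.5% DMSO, so match that throughout, including a five-larva vehicle control. Look for precipitation in complete medium before the delivery. If immotility never reaches half, report the IC50 as exceeding your highest usable concentration.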